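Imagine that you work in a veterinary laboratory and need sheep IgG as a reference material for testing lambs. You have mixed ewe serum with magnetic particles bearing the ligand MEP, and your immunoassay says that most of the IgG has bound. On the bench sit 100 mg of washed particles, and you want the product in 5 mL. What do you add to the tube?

Start with half-molar acetate at pH 4, and mix for ten minutes. You have 20 milligrams of particles per millilitre, and in that crowd the familiar 50 millimolar column buffer may free under a fifth of your antibody. A lower pH probably won't rescue it. Tenfold stronger acetate can free around three quarters, although the product is dirtier, and shrinking the volume sacrifices some of that gain. These expectations come from rabbit antibody, and labs disagree, so try 0.05 to 1 molar on portions of your sheep preparation. Assay IgG and take the weakest that delivers enough.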